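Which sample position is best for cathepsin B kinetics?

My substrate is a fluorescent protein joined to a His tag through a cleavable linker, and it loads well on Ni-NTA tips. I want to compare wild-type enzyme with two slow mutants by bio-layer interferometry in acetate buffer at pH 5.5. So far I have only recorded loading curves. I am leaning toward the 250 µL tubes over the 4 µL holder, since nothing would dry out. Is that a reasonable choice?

Use a tube for the first wash only, and put both the final wash and the reaction in the 4 µL holder. Your buffer is acidic enough to loosen His-tag binding, and a tube may take something like 2 to 3% of the substrate each minute. For a slow mutant, that could be most of the apparent activity. In the tiny drop the net loss all but disappears. Local rebinding is the probable reason, though it has not been shown directly.

With shaking at 2200 rpm, saturate the tip, give it 60 seconds in the wash tube, and move on while it is still drifting. Allow 30 seconds in a clean buffer drop, where it should level out, and then substitute the enzyme drop. Take the negative slope between about 2 and 10 seconds and subtract any rate from a buffer drop. Match loading across all three enzymes.

Drying matters little if drops last under about five minutes. Experience with this approach is mostly in 2 M NaCl, so test an inactive-enzyme drop for flatness in your own buffer.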